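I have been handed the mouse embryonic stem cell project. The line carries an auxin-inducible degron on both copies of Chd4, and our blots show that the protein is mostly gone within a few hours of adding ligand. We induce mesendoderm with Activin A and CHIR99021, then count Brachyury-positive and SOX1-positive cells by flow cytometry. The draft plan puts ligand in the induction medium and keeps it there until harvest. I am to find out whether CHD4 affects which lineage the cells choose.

What I need is for cells to meet the cue already lacking CHD4. Under the draft, they would start responding while it was still disappearing, and their chromatin might take longer still to change. If the choice is made early, days of further dosing could leave them looking normal, and I would wrongly clear CHD4. So the main arm has to start before induction.

First, I will add ligand or matched vehicle on day −1, in the medium the cells normally have before induction.

On day 0, I will use spare wells to confirm that CHD4 is gone and that OCT4 and NANOG match vehicle. I do worry about disturbing the starting state, but I can measure that. If it shifts, I will try a shorter lead.

Then I will induce, renewing ligand daily until harvest. This continuous arm against vehicle is my primary comparison.

To learn how early depletion must begin, I will start other wells on days 0, 1, 2 and 3 and treat them all to the end.

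To learn how long it must last, I will start another set on day −1 and wash out on days 0, 1, 2 and 3, blotting to see when CHD4 returns. Moving one end at a time keeps the two questions apart. The day 0 washout also tells me whether pretreatment alone changes fate.

At harvest, I will gate Brachyury and SOX1 together so that a diverted minority is visible, and choose the shortest exposure that matches continuous treatment. Untagged cells given ligand will control for the compound itself.

I am borrowing the 24-hour lead from BRG1 in human neural induction, where it reveals a neural crest shift that dosing at induction misses. That evidence is narrow and may not transfer. Comparing my day −1 and day 0 starts will tell me.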